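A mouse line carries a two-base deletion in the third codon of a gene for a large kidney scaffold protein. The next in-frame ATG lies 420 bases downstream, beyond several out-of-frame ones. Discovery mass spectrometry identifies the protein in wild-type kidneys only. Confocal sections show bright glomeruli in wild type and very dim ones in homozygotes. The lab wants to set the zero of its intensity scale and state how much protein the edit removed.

Start from what produces the light. With background B and specific signal S, wild type reads W = B + S. The edited gene can still supply mRNA that escapes decay and yields protein, probably from a later in-frame ATG, even behind many out-of-frame ones. The mutant therefore reads M = B + fS, where f is the fraction remaining.

Blanking on M assumes that f is zero and removes fS from every sample. Missing peptides cannot justify this, because discovery runs can miss protein that antibodies detect.

Two equations cannot fix three unknowns, so a third measurement is needed. Delete the gene independently, check the locus, and confirm by qRT-PCR that the transcript is gone. This null reads N = B, which gives

f = (M − N)/(W − N).

Stain all three genotypes together and use mean unsaturated glomerular intensities. The fraction could reach about 0.1, although that ceiling rests on one protein and yours may differ. If M matches N across replicates, the mutant is a fair blank. Until then, report strongly reduced expression.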